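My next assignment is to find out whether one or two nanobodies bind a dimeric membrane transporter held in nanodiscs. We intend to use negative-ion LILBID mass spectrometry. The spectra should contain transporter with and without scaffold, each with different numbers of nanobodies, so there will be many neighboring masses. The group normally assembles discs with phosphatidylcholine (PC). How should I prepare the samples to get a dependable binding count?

I can only count nanobodies if leftover lipid does not smear neighboring peaks together. Staying with neutral PC looks safe, yet on empty discs dimyristoyl phosphatidylglycerol (DMPG) leaves roughly half as many lipids as dimyristoyl PC, judged by width. Dioleoyl PG offers no gain over its PC counterpart, so I must specify the chains.

I will make empty discs of both dimyristoyl lipids, check them by size exclusion, and compare them at one laser energy using N = (lipid-bearing scaffold width − bare scaffold width) / lipid mass. Widths are taken at half maximum on a mass scale. A smaller scaffold will trim retention further, provided the dimer fits.

The benefit should carry over to our transporter, so I will try a small batch and check widths, activity and dimer formation, which lipid can alter. If the protein behaves and the peaks separate, I will count nanobodies in DMPG. If nearly equal masses still overlap, I will change the scaffold mass or use isotope labeling. If DMPG disturbs the transporter, I will return to PC.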